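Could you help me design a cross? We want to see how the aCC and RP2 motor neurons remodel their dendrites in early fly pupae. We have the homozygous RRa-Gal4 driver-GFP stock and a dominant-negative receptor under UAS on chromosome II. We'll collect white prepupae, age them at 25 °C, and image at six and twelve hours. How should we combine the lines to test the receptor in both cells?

The thing to secure is that both cell types are reached at the age you study. Tools often cover subtypes unevenly, and an omission is easily mistaken for a property of the cell. People tracing mouse cortex meet this when small injections miss the earliest-born neurons, which then get assigned to the wrong projection class.

For you, a faint RP2 might be scored as pruned or dead, and a barely targeted one as indifferent to the receptor.

Just before your stage, in third instars, one copy of this chromosome can label only aCC (muscle 1), whereas two also label RP2 (muscles 2, 9 and 10). Not all labs agree, and carry-over into pupae is only my suspicion. Still, I would avoid a simple outcross. Use double balancers to make flies homozygous for both effector and driver, and cross them to the driver stock. If parents stay balanced, use Tubby or fluorescent markers to select offspring. Give controls two driver copies as well. Then stain a pilot at third instar and both pupal ages, look for RP2 posterior to aCC, and confirm receptor expression in each before comparing their dendrites.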